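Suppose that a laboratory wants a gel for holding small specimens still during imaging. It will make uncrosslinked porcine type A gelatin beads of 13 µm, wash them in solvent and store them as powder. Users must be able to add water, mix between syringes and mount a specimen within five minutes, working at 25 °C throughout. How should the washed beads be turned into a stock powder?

Gelatin mounts often raise fears of overheating the specimen, but this one is never warmed. The harder constraint is the short interval between adding liquid and needing a product. Under such a deadline, a drying method has to be judged by how readily the material wets afterwards, as well as by how thoroughly it removes solvent.

Unheated high vacuum would be a natural choice, yet it makes these particular beads slower to hydrate, for reasons not established. Since shear joins only hydrated surfaces, much of the mixing would probably be spent too early. Specimens could drift in a weak mount, and a workable method might be abandoned.

The beads should therefore be air-dried. Spread them thinly in a ventilated place for 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity. Verify constant mass and seal them with no finishing vacuum. Release the batch when it absorbs a 20 µL droplet in about a second, and use 400 mg per 1.6 mL of water. Reserve any vacuum-dried powder for sessions planned far enough ahead to give it 60 minutes in water before mixing.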